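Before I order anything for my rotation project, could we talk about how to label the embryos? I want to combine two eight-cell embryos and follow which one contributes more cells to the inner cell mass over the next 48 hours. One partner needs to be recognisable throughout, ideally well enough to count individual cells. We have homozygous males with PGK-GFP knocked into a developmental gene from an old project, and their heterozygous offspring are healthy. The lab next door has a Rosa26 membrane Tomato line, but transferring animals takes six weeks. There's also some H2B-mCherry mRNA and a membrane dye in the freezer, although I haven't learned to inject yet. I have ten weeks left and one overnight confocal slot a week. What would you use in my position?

I'd use the H2B-mCherry mRNA, because labelled nuclei are far easier to count. Ask someone to inject it while you learn, at roughly 50 to 100 ng/µl into both cells at the two-cell stage. It usually lasts to the blastocyst, but pilot an old aliquot for brightness and normal development. Zygote electroporation is an alternative, though it needs more RNA.

As for the others:

- The Tomato line is your best backup if the neighbours can supply embryos under their protocol, avoiding the animal transfer. Membrane outlines need a nuclear counterstain for counting.
- I wouldn't rely on PGK-GFP. It can stay dim until the embryo strongly transcribes the host gene, so a late gene could leave that partner dark for much of your 48 hours. If you want it as a fallback, look up the gene's onset and image a litter from the eight-cell stage beside wild types. Losing one copy of a developmental gene could also bias contribution even though adults are healthy.
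- The dye is fine for practice, but becomes patchy and diluted over 48 hours.

Start practising aggregation now: remove zonae with acid Tyrode's and pair embryos in small depressions in KSOM. Swap which partner is labelled, and include control pairs differing only in the label.

Get your main result from embryos fixed at 48 hours and stained with DAPI, SOX2 and CDX2, adding SOX17 for primitive endoderm. Compare each partner's share of the inner cell mass with its share of the whole embryo. Fixed samples can wait for your confocal slot, with spare nights used for movies.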